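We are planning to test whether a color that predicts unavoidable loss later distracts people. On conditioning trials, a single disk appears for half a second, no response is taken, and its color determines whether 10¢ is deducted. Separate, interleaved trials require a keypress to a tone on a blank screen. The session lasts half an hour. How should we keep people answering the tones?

The obvious tool is a fine for misses, and fines can change what a loss experiment teaches. When detecting a cue lets someone escape a larger penalty, attention to it is probably rewarded. This is why search tasks about costly attention should charge for correct responses and leave misses at zero.

For that to happen, though, noticing the color has to improve the payoff. Your disks call for no response, and their deductions are fixed. A fine on the tone trials can't make the loss color more profitable to find than any other. So use the ordinary method: charge a small amount, such as 5¢, for each missed tone, and explain that rule at the start.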